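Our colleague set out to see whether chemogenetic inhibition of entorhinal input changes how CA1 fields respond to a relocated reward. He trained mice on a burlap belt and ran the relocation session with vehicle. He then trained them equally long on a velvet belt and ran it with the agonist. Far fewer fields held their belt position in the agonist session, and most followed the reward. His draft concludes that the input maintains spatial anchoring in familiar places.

Place cells in CA1 can become predominantly goal-referenced in an animal's second environment without any drug, and matching the training need not undo this. Every agonist session here took place on the second belt, so the draft cannot yet credit the inhibition.

He should run vehicle-only mice through the whole sequence, with belt materials counterbalanced. They need a half-belt reward move on the first belt before meeting the second, another on first exposure to the second, and another once lap counts are equal. That last test matters most, since a first-day comparison cannot distinguish novelty from order. A bias that fades suggests novelty, and one that lasts suggests history. Mice retested only on the first belt will show what repeated moves contribute.

He should then compare agonist and vehicle groups with identical belt order, laps and reward-move history, reporting spatial, goal and intermediate fractions for each animal.

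The drug effect may still be real. Persistent bias rests on little evidence, and unexplained differences between labs include quite modest changes in virtual environments. His vehicle mice will show what holds on his rig.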